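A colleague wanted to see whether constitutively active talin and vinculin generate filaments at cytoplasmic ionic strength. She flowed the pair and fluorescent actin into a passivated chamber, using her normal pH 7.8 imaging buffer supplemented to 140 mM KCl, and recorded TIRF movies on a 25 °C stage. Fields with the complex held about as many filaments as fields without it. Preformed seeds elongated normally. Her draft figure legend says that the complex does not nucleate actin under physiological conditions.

The movies do not support that legend. Counting filaments depends on the same chemistry as a cuvette assay, and in cool, alkaline buffer, even moderate salt can abolish nucleation by this pair. Warmth and neutral pH favor actin assembly and allow nucleation at salt levels that would otherwise prevent it.

She should first repeat the imaging with three settings changed together: 37 °C, pH 7.0 and 100 mM KCl. That means adjusting the buffer while warm, heating both stage and objective, and checking the temperature in the chamber. If spontaneous filaments crowd the field, she should reduce the actin. She can then compare counts per area at a fixed time for actin alone, each protein and the complex.

She also needs chambers with and without the complex at 25 mM KCl, pH 7.8 and 20 °C. Her growing seeds vouch only for the actin. If both conditions fail, she should examine protein quality and activation.

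If the warm experiment works, she can step toward 150 mM KCl, since activity above 100 mM is unestablished. Any claim about cells also requires a repeat with profilin.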